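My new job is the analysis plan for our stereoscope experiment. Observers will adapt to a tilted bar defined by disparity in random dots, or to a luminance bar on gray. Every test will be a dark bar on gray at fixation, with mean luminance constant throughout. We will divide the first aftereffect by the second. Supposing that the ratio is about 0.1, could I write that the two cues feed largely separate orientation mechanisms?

Listing what stays on screen, I see that one condition keeps its surroundings from adaptation to test while the other loses them. Aftereffects tend to be stronger when the surroundings persist, possibly because some adaptation is specific to them. Dividing can't cancel an advantage that only one term enjoys.

My denominator goes from gray to gray, and my numerator from dots to gray. The ratio could therefore be too low, and I'd be attributing to separate mechanisms a loss caused by removing the dots.

Tilt aftereffects do depend partly on background similarity. With line-induced illusory contours, gray can obscure transfer despite equal luminance, and the remedy is to test among similar lines without offsets. For stereograms I can only suspect the same, so I need the equivalent check.

I'll put the test bar on fresh dots of the same size, density and contrast, with no disparity-defined shape. Gray and a dissimilar texture will be the comparisons, each background having its own unadapted baseline. I'll check the psychometric slopes in case dots merely make the bar harder to judge. Before interpreting any ratio, I'll compare the shifts directly within observers, where a background effect should appear as greater transfer on the dots.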